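It is easy to blame the software when landmarks on an aligned brain section land far from their partners in an atlas. However, a person placed those landmarks, and her error can make up most of the distance. Marking them again won't expose a consistent mistake.

Any score named after one contributor can be dominated by another, however repeatable it is.

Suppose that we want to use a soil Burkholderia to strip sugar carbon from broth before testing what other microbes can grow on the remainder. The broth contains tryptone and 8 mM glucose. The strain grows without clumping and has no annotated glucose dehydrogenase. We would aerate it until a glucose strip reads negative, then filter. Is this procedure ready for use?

The strip's verdict may likewise combine two contributions. Consumption is the one we want, and oxidation to gluconate is the counterpart of the marker's error. The likeness is only in the bookkeeping, and these contributions can be separated by simple assays. Left combined, they could have us filter too soon and attribute growth on gluconate to the other nutrients.

The procedure needs a new stopping rule. Despite the annotation, Burkholderia can clear nearly all the glucose while most of its carbon remains dissolved.

1. Sample the starting broth, and continue well beyond the first negative strip.
2. Quantify glucose and gluconate together, adding any 2-ketogluconate.
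3. Filter only when the sum is exhausted, allowing two or three days if necessary.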